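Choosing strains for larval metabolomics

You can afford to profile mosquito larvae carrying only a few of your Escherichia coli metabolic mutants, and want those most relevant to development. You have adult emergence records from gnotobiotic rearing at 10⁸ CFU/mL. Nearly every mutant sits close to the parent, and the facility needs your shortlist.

Rescreen at about 10³ CFU/mL before choosing. Heavy inocula can conceal useful pathways, probably by delivering metabolites that bacteria would otherwise make from the food, and finer ranking cannot undo that. Run washed mutants and parent at both doses with equal food, confirming that the parent works at the lower one. Plate water and fourth instars. Shortlist mutants that yield fewer adults while multiplying and colonising normally, then profile at that low dose. Masking is demonstrated only for fatty acid degradation, so let this comparison decide for other pathways.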